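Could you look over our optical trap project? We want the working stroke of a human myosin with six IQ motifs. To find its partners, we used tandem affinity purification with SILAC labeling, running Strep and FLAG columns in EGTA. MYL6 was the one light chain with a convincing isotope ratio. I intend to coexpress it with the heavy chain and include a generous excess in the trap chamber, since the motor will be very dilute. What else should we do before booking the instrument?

Hold off on the excess MYL6, and test whether the motor needs calmodulin. Two columns strongly favor whichever chain lets go most slowly. Calmodulin could occupy most of your six sites in EGTA yet leave no isotope signal, and flooding the chamber with MYL6 could compete with it and slow the motor.

1. Repeat the isolation side by side in 1 mM EGTA and 1 mM calcium, using an IQ-deleted heavy chain as the reference channel. Pursue hits from either, plus calmodulin even if it never appears.

2. Express the heavy chain with both MYL6 and calmodulin, and include free calmodulin during purification.

3. Spend most of your effort on gliding titrations in EGTA. Vary calmodulin from 0 to about 10 µM, vary MYL6, and then combine them. Fit rescue with v = v0 + (vmax − v0)C/(EC50 + C), where C is added chain, v0 is baseline speed, vmax is the plateau and EC50 is the midpoint concentration. If calmodulin helps and MYL6 opposes it, trap with saturating calmodulin and let coexpression supply all the MYL6. Better recovery in calcium is no reason to trap in it, since calcium strips calmodulin from some myosins.

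4. Coexpress each motif, fused to a soluble carrier, with each candidate. Stoichiometric copurification locates a tight site, while failure is inconclusive.

5. Pellet the motor with actin and determine the light-chain ratio against purified standards of each. Avoid calibrating the heavy chain with albumin. Get the total count from mass, using gentle crosslinking in a glycerol gradient followed by size exclusion with multiangle light scattering. The chains weigh nearly the same, so you need both measurements.

6. Confirm that MYL6 recruitment in cells requires the IQ motifs, because a fast motor need not have the native composition.

The evidence for this pattern is narrow, and tissues may differ. If your motor stays fully occupied and additions do nothing, skip the supplement.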